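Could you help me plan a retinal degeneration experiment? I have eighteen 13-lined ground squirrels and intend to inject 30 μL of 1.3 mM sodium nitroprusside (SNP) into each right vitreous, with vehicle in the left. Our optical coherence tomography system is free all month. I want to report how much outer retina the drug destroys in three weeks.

A quick right-versus-left result could make the drug look weaker than it is. At this dose, SNP can also injure the vehicle-injected eye, and equal damage on both sides would read as no effect. The evidence is limited, so let your design test for it.

Randomly reserve some squirrels for vehicle in both eyes, balancing age and season. This is the change that matters most. Inject the others as planned, allowing for some that will not respond.

Take volume scans of both eyes before injection and on days 1, 3, 7, 14, and 21. Judge thinning from day 14, after the early distortion settles, and sample several registered locations because damage is patchy.

For every eye, calculate loss as 1 − follow-up thickness/baseline thickness. Your drug effect is mean loss in SNP eyes minus mean loss in control animals, counting each animal once.

Then compare the treated animals' left eyes with the controls in the same way. Have a masked grader record outer band integrity and lesion extent, and report how many eyes were affected.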